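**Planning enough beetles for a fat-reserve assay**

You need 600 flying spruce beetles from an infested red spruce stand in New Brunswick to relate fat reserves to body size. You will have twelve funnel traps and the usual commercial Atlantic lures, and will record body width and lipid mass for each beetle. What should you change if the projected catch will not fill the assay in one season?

Change the bait before adding traps. In infested New Brunswick stands, MCOL, seudenol and spruce terpenes catch several times as many spruce beetles as the Atlantic lure, and far fewer of the predator *Thanasimus dubius*. The reason for the gain is unsettled, and collections in other regions need a local lure comparison first. Here, release racemic MCOL and racemic seudenol at 2 to 4 mg per day each and terpenes at 120 to 130 mg per day, all at 25°C. Omit frontalin, and fit all twelve traps with this blend.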